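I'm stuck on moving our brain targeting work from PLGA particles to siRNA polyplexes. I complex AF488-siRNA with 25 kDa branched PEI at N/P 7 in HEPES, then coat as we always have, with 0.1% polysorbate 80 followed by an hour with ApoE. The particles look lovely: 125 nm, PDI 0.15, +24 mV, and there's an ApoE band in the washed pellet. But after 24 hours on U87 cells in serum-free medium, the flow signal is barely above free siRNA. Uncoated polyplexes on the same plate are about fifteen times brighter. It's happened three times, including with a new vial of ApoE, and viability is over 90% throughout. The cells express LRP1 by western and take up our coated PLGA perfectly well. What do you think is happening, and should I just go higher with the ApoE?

It's most likely the polysorbate 80, so I'd drop that before raising the ApoE. It anchors ApoE on solid PLGA, but can abolish polyplex uptake even while size and charge look normal and more ApoE binds. Polyplexes are held together by charge, and the surfactant may make them fall apart in medium, though that mechanism is uncertain. Using less is no clear remedy, since lower concentrations can destabilise PEI polyplexes even in buffer.

The next suspect is loss during washing, if you dose the washed material, since polyplexes pellet and resuspend poorly. ApoE itself could also displace siRNA or quench the signal, but charge shielding alone seems unlikely at +24 mV.

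Run uncoated, polysorbate only, ApoE only and both, all unwashed, plus uncoated and fully coated samples put through your wash. Measure AF488 in the pellets and supernatants after releasing the siRNA with heparin, against matched standards, and run a gel without heparin to look for free siRNA, including after incubation in medium.

If polysorbate alone kills uptake, that confirms it. Adsorb ApoE directly, starting at 12.5 µg/mL for an hour at room temperature, and titrate against uptake. If washing is responsible, skip it or dose by recovered siRNA. If ApoE is, use less and try N/P 10.

Expect only a small gain over uncoated PEI, which holds little ApoE on its own. Check knockdown too, in case fluorescence is misleading you, and confirm receptor involvement with RAP competition. If adsorption isn't enough, try a more hydrophobic polymer to bind more ApoE, or couple ApoE through a PEG linker.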